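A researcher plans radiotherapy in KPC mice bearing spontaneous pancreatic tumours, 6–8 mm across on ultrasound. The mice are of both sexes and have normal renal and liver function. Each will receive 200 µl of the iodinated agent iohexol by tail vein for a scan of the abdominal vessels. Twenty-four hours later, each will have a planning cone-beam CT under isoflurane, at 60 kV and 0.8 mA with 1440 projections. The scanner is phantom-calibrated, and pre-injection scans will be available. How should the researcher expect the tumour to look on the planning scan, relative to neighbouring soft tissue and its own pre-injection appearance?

The quantity to estimate is how much iodine remains in the tumour after a day. Assuming a usual formulation of 300 to 350 mg iodine per ml, each mouse receives 60 to 70 mg. Iohexol is small, stays extracellular, binds little protein and leaves by glomerular filtration. With normal kidneys, its half-life in mice is a few tens of minutes. Even allowing a full hour, to cover anaesthesia at the first scan and any sex difference, 24 halvings leave effectively nothing in the blood.

The next step is to ask whether the tumour follows the blood. KPC tumours have dense stroma, compressed vessels and poor lymphatic drainage, so contrast enters and leaves slowly. As a pessimistic case, take a sphere of radius 4 mm emptied only by diffusion to its surface. With a tissue diffusion coefficient of roughly 0.0002 mm² per second, the slowest time constant, radius squared divided by the product of π² and that coefficient, is a little over two hours. About ten such intervals pass before planning. Delayed enhancement is therefore plausible in the first hours, but should have faded by the next day. A necrotic or cystic pocket could lag, although it would also fill poorly during the brief exposure.

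Then consider whether the scan could reveal a trace. A 60 kV beam suits iodine, giving some tens of Hounsfield units per mg per ml, and 1440 projections reduce noise. Yet even an early tumour concentration of several mg per ml, reduced only a hundredfold, would contribute a few units at most. That is below the variation from cone-beam scatter, breathing and repositioning, despite calibration and a baseline scan.

The researcher should therefore expect, with high confidence, an unenhanced tumour of essentially the same attenuation as before injection, and similar to neighbouring soft tissue. Its bulk may show through displaced bowel or adjacent fat, but the previous day's iohexol will not provide a usable outline.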